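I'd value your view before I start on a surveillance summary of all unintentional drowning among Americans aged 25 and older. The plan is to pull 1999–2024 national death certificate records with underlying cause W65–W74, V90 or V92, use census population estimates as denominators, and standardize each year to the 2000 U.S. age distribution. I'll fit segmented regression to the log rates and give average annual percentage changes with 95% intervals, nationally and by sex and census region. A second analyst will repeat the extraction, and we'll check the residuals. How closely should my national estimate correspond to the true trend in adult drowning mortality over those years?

Your series has a sound footing, since death registration is virtually complete, the whole period is coded in ICD-10, and a fixed age standard removes most of the effect of population aging.

I did consider whether boating deaths could distort the trend, as they may follow a different course from other drownings. If their share fell from, say, 15% to 8%, the trends with and without them would differ by roughly 0.3 percentage points a year. But you are asking about all unintentional drowning, and V90 and V92 belong in that total. Removing them would answer a different question, so a separate boating series is only an aid to interpretation.

The other plausible problem is drift in measurement. Some drownings are assigned to undetermined intent, poisoning or heart disease, and population estimates are revised after each census. A constant proportion of missed deaths would lower the rates without changing their percentage trend. Completeness would have to change by about 5% across the period to shift the average by roughly 0.2 points a year. Denominator errors of around 1% would contribute only about 0.04 points, and nothing you describe suggests a large national shift in certification. Using intercensal estimates where available and looking at Y21, drowning of undetermined intent, would be inexpensive checks.

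I would expect your national estimate to track the true trend closely, probably within a few tenths of a percentage point per year, with a few thousand deaths annually keeping counting noise modest. Go ahead as planned, using final 2024 records and the standard weights rescaled to ages 25 and older. Report the segment slopes alongside the overall average, since a single figure can conceal a flat stretch followed by a rise, and remember that the interval covers statistical variation but not changes in certification.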